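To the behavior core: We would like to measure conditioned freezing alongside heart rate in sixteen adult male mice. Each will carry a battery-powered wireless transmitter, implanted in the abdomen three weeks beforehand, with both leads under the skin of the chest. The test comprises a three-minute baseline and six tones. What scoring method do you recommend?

Carried hardware matters in a test of immobility if it creates a resting pose that can be confused with the response. With transmitters on the skull, mice can prop the device on the floor or wall, probably to ease its weight. Rest then gets counted as fear, even by experienced observers. That posture depends on having a device on the head to lean on, and your mice will have nothing there.

We recommend our standard video scoring. We will set a motion threshold against blinded manual scores, count still periods lasting at least one second, and give you percent freezing for the baseline and each tone. Please send the tone timing pulses to your telemetry system so that heart rate covers the same intervals.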